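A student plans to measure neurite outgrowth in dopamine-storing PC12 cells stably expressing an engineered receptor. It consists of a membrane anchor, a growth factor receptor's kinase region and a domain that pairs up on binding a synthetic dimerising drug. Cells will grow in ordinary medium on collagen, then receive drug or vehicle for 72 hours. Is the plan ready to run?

Putting a receptor into a secretory cell raises the question of whether the control is already dosed. An unnoticed internal supply makes any deliberate addition look weak. Human UDP-glucose dehydrogenase, for instance, comes out of bacteria already inhibited by one of their metabolites.

For that to happen, something in the system must be able to substitute for the addition. With the D1 dopamine receptor, PC12 cells apparently meet this condition, extending neurites on their own dopamine. They need antagonist during growth, followed by washout and reserpine.

This construct, however, has no dopamine-binding site, and its activator is an artificial bridging molecule that cells do not make. The plan can run as written, with ordinary medium and the response calculated as drug minus vehicle.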